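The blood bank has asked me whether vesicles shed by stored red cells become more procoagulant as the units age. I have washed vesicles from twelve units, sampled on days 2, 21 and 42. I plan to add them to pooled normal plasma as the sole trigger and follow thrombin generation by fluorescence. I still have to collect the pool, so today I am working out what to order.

Most people would just omit corn trypsin inhibitor and added phospholipid. I will too, but the plasma's tissue factor pathway inhibitor (TFPI) could still leave my weakest samples with unfinished, poorly repeatable curves. So I need inhibitory anti-human TFPI antibodies, incubated with the plasma for 15 minutes at 37°C, titrating from 100 µg/mL. I also need low-contact-activation citrate tubes, such as Sarstedt Monovette, so the pool does not trigger itself. Red cell vesicles may behave differently, so I will first confirm that day 2 curves finish and treated blanks stay flat for 90 minutes.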